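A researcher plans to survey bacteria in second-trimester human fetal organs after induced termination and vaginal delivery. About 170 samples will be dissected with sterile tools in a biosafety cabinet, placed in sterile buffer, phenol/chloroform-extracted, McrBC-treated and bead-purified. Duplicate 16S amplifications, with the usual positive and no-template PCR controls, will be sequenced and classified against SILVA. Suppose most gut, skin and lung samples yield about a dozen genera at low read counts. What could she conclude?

With so little bacterial DNA, the first question is where else a dozen genera could originate. Sterile buffers, extraction reagents, enzymes and beads can all contain bacterial DNA. A no-template PCR control bypasses those steps, so it can be clean while every extracted sample is contaminated. Duplicate amplification simply reproduces whatever is in the extract. McrBC reduces methylated human DNA but does not distinguish resident bacteria from contaminants. Only a few template copies are needed, and a handful of genera at low counts across unrelated organs is just what this background commonly produces.

Vaginal delivery adds a second source. Skin is directly exposed, and fluid can enter the mouth, airways and gut before dissection. Sterile tools cannot undo that exposure, which could easily supply a signal this small.

She could conclude only that low levels of bacterial DNA were present in the processed samples. Contamination is the likeliest explanation, and neither colonisation in utero nor viability is established. She needs buffer and instrument blanks carried through every extraction batch, maternal vaginal samples, an internal comparison tissue and absolute 16S quantification. Taxa clearly exceeding those backgrounds would merit localisation within tissue and confirmation in material obtained without vaginal passage.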